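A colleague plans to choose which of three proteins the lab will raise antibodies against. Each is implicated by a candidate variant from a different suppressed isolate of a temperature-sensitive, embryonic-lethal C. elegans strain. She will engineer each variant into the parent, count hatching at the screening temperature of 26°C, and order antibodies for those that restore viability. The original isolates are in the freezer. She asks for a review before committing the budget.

Score the engineered lines at about 25.5°C as well as 26°C, each time beside the unedited parent, before striking any protein from the order. A real suppressor can seem almost inert at the screening temperature when rebuilt, while suppressing clearly half a degree lower. As written, the plan could leave the right protein without an antibody. The effect is documented for one allele in a centriole duplication mutant, and its frequency elsewhere is unknown, so she should check it in her strain. The half degree is a working choice.

She should read the temperature at the plates, because such small differences matter. At each temperature, she should divide hatched embryos by total embryos and take the parent's value as the baseline. That prevents her from crediting a variant with survival that cooling alone provides. If a variant reduces viability by itself, the baseline becomes its surviving fraction multiplied by the parent's.

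For any variant that fails at both temperatures, she should thaw the original isolate, edit the variant back to wild type, and compare reverted and unreverted animals at 26°C. Loss of rescue shows that the isolate needs the variant, however poorly it performs when rebuilt.

Why rebuilt lines can underperform is unresolved. Other variants in the isolate might contribute, or the edited line might carry something harmful from the editing or the stock. An independently edited second line would test for an editing accident, though not for a variant already in the stock. The purchase need not wait for an explanation.

A protein qualifies for the order if its variant clearly rescues at 26°C, in which case the cooler test is unnecessary. It also qualifies if the variant is a partial suppressor that clearly beats the baseline only when cooler, or if reversion abolishes or clearly reduces rescue. She should strike only those that fail all three tests.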